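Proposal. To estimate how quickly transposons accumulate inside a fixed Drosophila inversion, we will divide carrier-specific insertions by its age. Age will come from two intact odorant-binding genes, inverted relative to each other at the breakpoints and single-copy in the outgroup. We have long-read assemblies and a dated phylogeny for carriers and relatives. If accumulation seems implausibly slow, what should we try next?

Review. Missed insertions would be most reviewers' first guess, but long reads make them unlikely to explain much.

I notice that the count and the elapsed time have separately defined starting points. Whenever the time starts earlier than the counting, empty years dilute the rate.

Here the years run from gene duplication. If the inversion later split a tandem pair, carrying one member away in reverse, the result would resemble staggered-break repair, outgroup included. The authors could then invoke selection against transposons to explain a dating error.

They should revisit the age first, since breaks between existing duplicates are too frequent for parsimony to exclude. Map carriers onto the phylogeny, and recalculate using both their common ancestor and their divergence from the nearest noncarriers, giving a range. The gene pair supplies only a rough upper age, unless it agrees with that interval and the junctions share the intergenic sequence and broken genes typical of staggered breaks.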